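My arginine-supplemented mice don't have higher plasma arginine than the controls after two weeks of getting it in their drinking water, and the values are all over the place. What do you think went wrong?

My best bet is sampling time. Mice drink mostly at night and plasma arginine falls back within a few hours, so daytime bleeds can miss the rise and mostly reflect who last ate or drank. Try sampling two to three hours after lights off, alternating between groups.

Next comes blood handling, especially if tubes waited until every mouse was bled. Even cleanly drawn mouse blood on ice can lose much of its arginine to ornithine, unevenly between tubes and probably through arginase. Avoid squeezing the tail, spin each tube immediately, quick-freeze the plasma for storage at −80 °C and deproteinize promptly on thawing. The arginase inhibitor nor-NOHA offers extra protection.

They may also be getting too little. Free-base arginine makes water alkaline and unpalatable, so neutralize it or use the hydrochloride, typically at 1 to 2%, replaced every two days. Weigh the bottles, including one on an empty cage for drips. At 4 mL daily, 1% supplies about 40 mg, only comparable to what chow already provides.

Check your existing samples first. Arginine normally exceeds ornithine, so very low arginine with high ornithine and a roughly preserved sum points to handling, even without pink plasma. How often this happens is uncertain, so confirm by splitting a few bleeds between immediate spinning and your longest wait, and collect again if they differ. If that pattern is absent, bleed a few mice both at night and in the afternoon while measuring intake.

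If night values stay flat despite good drinking and immediate spinning, gut and liver arginase are probably removing the extra before it reaches the circulation. In that case, switch to about 1% citrulline, which largely escapes this and raises plasma arginine more reliably.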